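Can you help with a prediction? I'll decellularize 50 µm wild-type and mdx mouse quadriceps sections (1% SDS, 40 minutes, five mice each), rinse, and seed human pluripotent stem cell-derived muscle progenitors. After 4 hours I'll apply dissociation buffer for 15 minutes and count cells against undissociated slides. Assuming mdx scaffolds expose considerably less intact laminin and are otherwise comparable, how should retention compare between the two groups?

Muscle progenitors grip laminin through integrin α7β1 and dystroglycan. Settling takes tens of minutes and adhesions mature over roughly one to a few hours, so four hours allows attachment while leaving little time for cells to replace missing laminin with their own matrix. Division, on a timescale of roughly a day, contributes little.

One risk is that adhesion is already saturated, or that collagen and fibronectin compensate. A cell has very roughly 100,000 integrins, and basement membrane can offer abundant ligand. However, a decellularized cross-section is mostly openings roughly 30–60 µm wide separated by thin walls, so a 15 µm cell has limited matrix contact. Considerably less intact laminin should therefore reduce its attachments. Compensation could narrow the difference, but the other ligands are assumed comparable. Counting only scaffold-associated cells will limit dilution by cells on bare glass.

The other risk is that dissociation removes everything. Trypsin can release cells within roughly five minutes, so fifteen could empty both groups. Dissociation buffer usually means a gentler, enzyme-free chelator, which loosens cells over roughly 5–20 minutes and often leaves well-attached cells behind without agitation. Fifteen minutes is thus a reasonable challenge, and near-zero wild-type counts would make excessive treatment obvious.

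Retention should be lower on mdx than on wild-type scaffolds, although the size of the difference cannot be predicted from these details. Dividing each count by its matched undissociated slide from the same mouse will separate weaker retention from any difference in initial attachment.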